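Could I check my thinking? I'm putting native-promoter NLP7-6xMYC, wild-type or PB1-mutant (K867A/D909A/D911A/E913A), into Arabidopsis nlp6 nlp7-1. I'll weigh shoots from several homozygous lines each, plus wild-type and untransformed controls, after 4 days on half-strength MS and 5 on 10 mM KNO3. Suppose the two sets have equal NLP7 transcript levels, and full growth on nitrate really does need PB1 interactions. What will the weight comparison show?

I first ask what separates the two sets of lines besides PB1 binding. They share the promoter, tag and mutant background, and their transcript levels match, so any cost of the tag or of lacking NLP6 should largely cancel between them. It won't necessarily cancel against wild-type plants, which still have NLP6, so the lines carrying intact NLP7-6xMYC are the right benchmark.

Equal transcript doesn't guarantee equal protein, though, and I wonder whether four substitutions could destabilise NLP7. These residues are the conserved lysine and acidic cluster that form the domain's two charged binding faces. They point outward, and replacing them with alanine usually removes binding while leaving the fold intact. A substantial loss of protein therefore seems unlikely. If it happened, it would widen the expected gap. To erase the gap, the mutant would have to accumulate enough extra protein to compensate for its defect, and I see no reason to expect that. An anti-MYC blot would help you attribute the difference to binding, but the prediction doesn't depend on it.

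I also wonder whether five days on nitrate is long enough, since seed reserves and the ammonium in half-strength MS support early growth in every genotype. That shared start will compress the differences somewhat. However, Arabidopsis reserves are largely spent within the first few days, and seedlings gain most of their day-nine weight after your transfer, when the double mutant is badly handicapped by its poor use of nitrate.

So I expect the PB1-mutant lines to have lighter shoots than the lines carrying intact NLP7. The intact construct should restore weight to near wild-type levels, and untransformed nlp6 nlp7-1 should be lightest. The PB1 mutants will most likely fall in between, because they retain the nitrate-responsive and DNA-binding regions and should give partial rescue.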